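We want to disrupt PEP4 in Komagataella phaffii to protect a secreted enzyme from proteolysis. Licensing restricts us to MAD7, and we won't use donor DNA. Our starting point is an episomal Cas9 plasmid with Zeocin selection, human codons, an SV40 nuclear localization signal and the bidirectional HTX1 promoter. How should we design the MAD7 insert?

You are replacing the central protein of a design whose other parts earned their places alongside the old one. Such parts can look universal while suiting only certain partners. If the new nuclease simply inherits your signal, expect almost no mutants, and you may waste weeks blaming the PEP4 guides.

For unknown reasons, SV40 serves Cas9 well in this yeast but usually leaves MAD7 nearly ineffective. Order MAD7 without its stop codon, followed in frame by the K. phaffii Set7 signal and a stop. Even then, editing ranges from about a fifth to nine-tenths of colonies, depending on the human codon version. Copy a sequence validated with Set7 exactly, and forbid vendor reoptimization. Before tackling PEP4, target GUT1, score 40–70 random colonies for poor growth on glycerol, and sequence several.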